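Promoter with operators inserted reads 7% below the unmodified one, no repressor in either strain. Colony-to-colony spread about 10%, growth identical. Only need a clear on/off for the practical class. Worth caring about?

No. A 7% drop won't matter for an on/off demonstration, so keep the construct. It is smaller than your colony-to-colony spread, and even if it is real, inserting operators often changes promoter output a little. Identical growth gives you no reason to suspect anything else.

What matters is how far the signal falls once the repressor is present, so test that next. Compare the operator promoter with and without repressor, using three or four colonies of each, and include cells with no reporter to show the background. Roughly tenfold repression is comfortable for judging by eye, and three- to fivefold is usually plenty on a plate reader. Use the operator version without repressor as the class's on control, and the 7% drops out of the comparison altogether.

Do that trial with the medium, timing and equipment the students will use. If the reporter is stable, as GFP is, grow the cultures in their on and off conditions beforehand, because existing protein takes several doublings to dilute away. Once the difference is obvious, freeze stocks and streak fresh plates for the class.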